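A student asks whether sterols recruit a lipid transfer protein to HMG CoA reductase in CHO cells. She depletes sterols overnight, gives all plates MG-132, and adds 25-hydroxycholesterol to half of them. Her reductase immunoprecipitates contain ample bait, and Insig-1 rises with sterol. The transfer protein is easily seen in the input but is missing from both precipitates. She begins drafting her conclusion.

What would a quick verdict of "no interaction" get wrong?

It treats good controls as proof. MG-132 can boost recovered reductase and Insig-1 yet diminish binding of the authentic partner UBIAD1.

Which experiment should come next?

She should compare vehicle with 45 minutes of sterol in inhibitor-free cells, alongside an inhibited pair, normalizing background-subtracted candidate signal to precipitated reductase.

Must her candidate behave like UBIAD1?

No. The effect is thinly documented and its frequency is unknown. Pending that repeat, she can claim only that she detected no binding during proteasome inhibition.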